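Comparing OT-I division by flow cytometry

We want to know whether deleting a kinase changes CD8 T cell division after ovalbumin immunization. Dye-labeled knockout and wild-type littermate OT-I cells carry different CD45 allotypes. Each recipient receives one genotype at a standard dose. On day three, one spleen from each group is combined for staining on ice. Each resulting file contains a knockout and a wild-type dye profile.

Use the wild-type profiles as the baseline in the usual way.

1. Check the transfer sheet for where the cells divided. When genotypes share a host and compete for antigen or cytokines, one can suppress the other and inflate the gap. These cells divided in different mice and met only on ice, so additional wild-type:wild-type co-transfers are unnecessary.

2. Gate live single cells and separate the donors by allotype. This keeps unlabeled host cells from being mistaken for extensively divided donor cells.

3. Calculate the highly divided fraction within each donor population, using the same division threshold. Each value then describes one recipient, regardless of how much of its spleen entered the tube.

4. Estimate the knockout mean minus the wild-type mean with a confidence interval. Treat recipients as replicates and experiments as blocks, because cells within a mouse share one immunization.

5. Report the difference as the effect of deletion on division in this assay. The knockout cells had no opportunity to alter the controls' response.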